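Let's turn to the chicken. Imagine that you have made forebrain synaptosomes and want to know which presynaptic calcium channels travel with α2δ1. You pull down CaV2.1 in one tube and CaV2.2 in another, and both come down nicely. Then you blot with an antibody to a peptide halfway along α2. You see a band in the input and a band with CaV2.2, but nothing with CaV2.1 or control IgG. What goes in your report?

A blot shows only the molecules your antibody can recognize. CaV2.1 might hold plenty of α2δ1 in a form this antibody misses. The same problem can make α2δ1 seem NR2A-specific at NMDA receptors. Perhaps sugars cover the epitope, although that is unproven and the evidence is scant. So test it. Divide every eluate and probe for the α2 N terminus and δ1, using antibodies that recognize chicken. If both repeatedly rise above IgG, report association. Write "undetected" only when you've captured the channel well and all your antibodies come up empty.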